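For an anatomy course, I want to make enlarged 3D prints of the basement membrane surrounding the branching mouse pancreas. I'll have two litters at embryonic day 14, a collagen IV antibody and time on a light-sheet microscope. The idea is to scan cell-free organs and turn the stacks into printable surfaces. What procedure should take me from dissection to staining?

Consider what will keep such a thin casing in shape once it is hollow. A finished shell may be rigid enough alone, whereas an unfinished one can behave more like a bag, taking its form from whatever is inside.

Embryonic pancreatic matrix is probably closer to the bag, with the epithelium as its filling. It can collapse on losing its cells even if you shorten and dilute an adult treatment. Your printer would then faithfully reproduce a crumpled lump, and students would learn its folds and gaps as anatomy.

So set the shape first, with a light crosslink of the intact organ. Aldehydes would fix the cell contents too. Use the carbodiimide EDC, which is thought to remain outside intact cells and still allows their removal.

Dissolve EDC hydrochloride just before use at 0.96 mg/mL (5 mM) in 0.1 M MES, pH 4.7, and give freshly dissected organs 5 minutes at room temperature. Next use acetone for 30 minutes, changed halfway, then 10 mM NaOH just until they are transparent, about 8 minutes. Digest with about 500 U of DNase I for 30 minutes at 37°C. Agitate throughout, rinse with ultrapure water after each step, and wash for three days in PBS with antibiotics.

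Keep a few organs native and process a few without EDC for comparison. Scan the crosslinked scaffolds whose open ducts and unbroken collagen IV outlines agree with the native tissue.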